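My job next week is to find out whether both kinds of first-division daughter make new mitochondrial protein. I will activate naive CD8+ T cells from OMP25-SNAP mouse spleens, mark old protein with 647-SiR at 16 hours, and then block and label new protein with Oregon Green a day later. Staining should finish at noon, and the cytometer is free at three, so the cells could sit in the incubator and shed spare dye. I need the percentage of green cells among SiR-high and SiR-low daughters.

I should move the booking to noon and acquire straight after the last wash. Essentially every live, once-divided cell will be green then. At 37°C, autophagy starts removing the labeled protein within an hour, and by three o'clock the SiR-low daughters would have lost their green while the others kept it. I would be calling cells nonproducers because they clear protein quickly.

Free dye still needs a check, so I will stain tag-negative and freshly blocked cells alongside. My sample must sit clearly above both at time zero, and extra washes or less dye are my first fixes if it doesn't. I will finish washing at 4°C and carry the tubes on ice as a precaution.

Incubator time belongs in a separate chase. Spare aliquots get 20 nM bafilomycin A or vehicle, with readings at 30 and 60 minutes. For each subset, I will subtract the time-matched tag-negative median and divide by the corrected starting signal. Better retention with the drug indicates lysosomal loss, though protection will be partial.

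The percentages I report will come from the noon tubes.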